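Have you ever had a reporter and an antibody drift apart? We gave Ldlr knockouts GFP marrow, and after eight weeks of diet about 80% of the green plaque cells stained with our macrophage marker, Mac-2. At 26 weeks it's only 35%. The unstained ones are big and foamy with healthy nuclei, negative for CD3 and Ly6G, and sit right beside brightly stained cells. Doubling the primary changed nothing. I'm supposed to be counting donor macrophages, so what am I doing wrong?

You're probably doing nothing wrong. My best bet is that those are donor macrophages that have turned down Mac-2 (galectin-3), which varies with cell state and can be low in advanced plaques. Bright neighbours and no response to extra primary argue against a staining fault.

First, check that the green really is GFP, because ceroid in old foam cells autofluoresces. Look at an unstained section for signal across several channels, then use anti-GFP in far red or with DAB, ideally alongside an equally advanced plaque without GFP. If they're GFP-negative, they could be host foam cells, including ones derived from smooth muscle.

If the GFP holds up, co-stain a few sections from both ages for CD68 and PU.1. Positive cells with that morphology are macrophages, whatever Mac-2 says. Should those stains be unclear, try CD64 and CD11b by flow on digested aorta, for identity only, since big foam cells are easily lost.

Then count nucleated cells positive for both GFP and CD68 at both time points, and report the Mac-2-positive fraction separately. In crowded sheets, PU.1 nuclei are easier to count than cell outlines. Requiring Mac-2 could lose you over half your donor macrophages at 26 weeks, and that drop may be a finding in itself.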